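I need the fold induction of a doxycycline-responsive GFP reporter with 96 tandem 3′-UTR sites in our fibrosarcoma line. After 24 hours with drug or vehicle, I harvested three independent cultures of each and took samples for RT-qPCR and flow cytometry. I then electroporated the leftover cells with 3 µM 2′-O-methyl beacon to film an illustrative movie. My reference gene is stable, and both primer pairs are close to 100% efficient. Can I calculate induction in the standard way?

Yes, you can. Beacons against 3′-UTR repeats can raise mRNA and protein when susceptible living cells are loaded at micromolar doses and measured afterward. Your samples were taken before electroporation, so the probe cannot have influenced them.

For each culture, calculate ΔCt = reporter Ct − reference Ct. Subtract the vehicle mean from the doxycycline mean to obtain ΔΔCt, and report 2^(−ΔΔCt). For protein, subtract autofluorescence and divide induced by vehicle GFP intensity, provided the vehicle signal exceeds background. Estimate uncertainty from the independent cultures.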